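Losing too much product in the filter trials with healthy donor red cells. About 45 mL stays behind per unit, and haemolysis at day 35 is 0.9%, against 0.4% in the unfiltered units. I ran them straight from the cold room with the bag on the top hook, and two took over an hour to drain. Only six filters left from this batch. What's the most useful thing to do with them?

I'd use the six for a paired comparison of cold and room temperature filtration. My best bet is that cold, viscous cells and a large head height are giving you slow flow and shear damage. The 45 mL is probably mostly hold-up in the housing and tubing, so warming may help haemolysis without recovering much volume.

First check the filter's specified temperature, height, hold-up and maximum blood age, since some are designed to run cold. Then make three pools, each from three ABO-matched units, and split each back into three. Filter one cold, filter one at 20 to 22°C within your permitted time out of refrigeration, and keep one unfiltered. Use the recommended height throughout, and warm a small portion of the control alongside to check the effect of warming alone.

Before pooling, screen for sickle trait and inspect for clots. Both can block filters with blood from healthy donors, and one affected unit would spoil a pool. Check the two slow units too, and whether they account for the 0.9% average. That figure exceeds the European 0.8% limit, although it is under the US 1% limit.

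Record flow time, and weigh the filter, tubing and source bag against dry weights to locate the loss, using about 1.06 g/mL. Blood left in the bag or line may be recoverable with the specified venting step, but don't squeeze it through. Measure haemolysis before and immediately after filtration, then on days 7, 21 and 35. An immediate jump points to direct mechanical damage. Count residual leucocytes as well, because warming can reduce their removal.

If only the warm arm improves, adopt that condition for validation. If both improve, height or donor selection was the likely cause. If neither does, or most of the 45 mL sits in the housing, take the data to the manufacturer and try another batch or a smaller filter. Run one pool first, so that four filters remain if the setup needs changing.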